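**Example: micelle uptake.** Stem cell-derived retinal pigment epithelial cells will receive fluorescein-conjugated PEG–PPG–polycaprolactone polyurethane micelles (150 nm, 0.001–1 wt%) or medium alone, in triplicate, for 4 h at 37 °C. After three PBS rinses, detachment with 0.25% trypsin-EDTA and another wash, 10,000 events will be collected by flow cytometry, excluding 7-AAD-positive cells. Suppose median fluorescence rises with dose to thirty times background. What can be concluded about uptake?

Let's follow one cell. It spends four hours warm and surrounded by 150 nm particles, and retinal pigment epithelium is avidly endocytic, so it has ample time to take them in. Then we rinse it three times, trypsinise it and wash it again.

Could the signal just be stuck outside? To overturn our reading, surface material would have to supply most of a thirtyfold signal after all that handling. PEG-coated micelles adhere weakly, and trypsin removes many protein attachments, so some residue is plausible but dominance is unlikely. Cells with leaky membranes are excluded by 7-AAD.

Inside, the label moves into acidic endosomes and lysosomes, where fluorescein dims, and some may be exported while the cell awaits measurement. Both effects lower the signal, so they cannot create the increase, although they prevent us from treating brightness as proportional to polymer mass.

We can reasonably conclude that viable cells take up the labelled polymer in a dose-dependent way within four hours. The median shift shows that this involves at least half the population. Thirtyfold is relative fluorescence, and it does not establish the entry route or whether the micelles remain intact. Confocal sections or a 4 °C comparison would refine the internalised share.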